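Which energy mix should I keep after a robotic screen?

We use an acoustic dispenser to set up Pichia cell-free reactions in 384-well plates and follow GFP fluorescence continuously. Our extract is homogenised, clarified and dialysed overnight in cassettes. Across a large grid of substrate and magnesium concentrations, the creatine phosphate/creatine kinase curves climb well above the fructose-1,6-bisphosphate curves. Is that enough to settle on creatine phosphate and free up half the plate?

Make another extract and keep half of it out of the cassettes. Every well in your grid shares the same dialysis, so no number of wells can reveal its effect. Like gel filtration, dialysis probably removes small molecules needed for glycolysis. Fructose-1,6-bisphosphate (FBP) depends on that pathway, whereas creatine phosphate and its kinase are self-contained. Without desalting, the order can flip in Pichia, with FBP yielding around twice as much. That margin is not well established, so measure it on your plates.

Dispense both sources into both halves, beginning at 20 mM with 35% extract. Keep GFP throughout, and give each condition no-template wells.

Spiking dialysed extract with NAD and phosphate does not appear to be a shortcut. Nor should NAD go into crude extract by default, because it can depress synthesis.

Next, have the robot vary FBP together with magnesium, buffer, potassium and nucleotides, and tune creatine phosphate separately. Switch if undialysed extract with FBP equals or exceeds your best alternative across independent preparations. If your application demands dialysed extract, stay with creatine phosphate.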